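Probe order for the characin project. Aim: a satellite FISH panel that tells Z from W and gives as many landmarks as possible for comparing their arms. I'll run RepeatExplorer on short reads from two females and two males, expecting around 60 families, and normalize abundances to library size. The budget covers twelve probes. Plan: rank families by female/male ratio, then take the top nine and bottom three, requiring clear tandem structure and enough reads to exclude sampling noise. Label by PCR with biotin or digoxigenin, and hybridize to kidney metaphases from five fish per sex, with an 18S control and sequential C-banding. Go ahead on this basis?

A female/male ratio measures the difference between ZW and ZZ genomes. A satellite amplified on W will rank high, and one confined to Z will approach one half, so the two ends of your list are sensible places to find probes that tell the chromosomes apart. Your tandem structure and read count requirements guard against spurious candidates. With two fish per sex, individual variation in autosomal arrays could still distort some ratios, but hybridizing to five fish per sex should expose those cases.

Comparing arms makes a different demand. To match a segment of Z with a segment of W, you need landmarks present on both. A family with similar copy numbers on the two chromosomes has a ratio near one, however informative its positions are, and taking the top nine and bottom three systematically discards it. Some W-enriched families may retain a visible site on Z, but the ranking does not select for that. The risk is that you spend the whole budget on a brightly decorated W and a sparsely marked Z, with few points of correspondence. The 18S probe might supply one shared site, and C-banding will outline heterochromatin, but neither provides a series of matched positions.

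The middle of the ranking has its own cost, because purely autosomal families also sit near one, and these read counts cannot distinguish them from shared sex-chromosome satellites. Only hybridization will do that, and some picks will miss. Still, identifying Z and W should take just a few probes, so the eighth or ninth female-biased family is probably worth less than a chance at a shared landmark.

Change the allocation before ordering. Take four strongly female-biased families and two male-biased ones, and give the other six places to abundant, clearly tandem families with ratios near one. Hybridize those six to female metaphases first, alongside probes identifying the sex chromosomes. Carry any that mark Z or W through the full set of fish, and drop those that are purely autosomal.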